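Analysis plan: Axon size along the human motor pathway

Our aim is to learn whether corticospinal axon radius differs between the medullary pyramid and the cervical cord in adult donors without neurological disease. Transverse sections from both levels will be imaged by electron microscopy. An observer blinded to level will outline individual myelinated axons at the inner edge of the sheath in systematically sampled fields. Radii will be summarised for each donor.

The usual approach is to take one size estimate and call it axon radius, which can mislead when size is inferred from a diffusion MRI signal. In healthy corticospinal tracts, the spherical-mean and spherical-variance MRI estimates differ systematically even though each is repeatable. Such work needs both calculations, with a lasting mismatch reported in terms of effective MR radii.

Here, each measurement comes from the visible boundary of an identified axon. The observer can exclude neighbouring cells, and no diffusion model stands between the image and the size. One conventional measurement therefore answers the question.

We will calibrate the pixel size, measure each enclosed area A, and calculate the equivalent-circle radius as r = √(A/π). An unbiased counting frame will govern which profiles are included, and both levels will receive identical fixation and embedding. We will then calculate each donor's mean radius at each level and estimate the paired difference with its confidence interval, treating the donor as the unit of analysis. The results will be reported as axon radii in fixed tissue.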